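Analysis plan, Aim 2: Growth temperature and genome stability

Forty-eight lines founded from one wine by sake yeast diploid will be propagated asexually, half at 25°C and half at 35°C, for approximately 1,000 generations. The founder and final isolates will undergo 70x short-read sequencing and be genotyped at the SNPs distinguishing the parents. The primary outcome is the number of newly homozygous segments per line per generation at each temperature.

Scoring any two or three adjacent homozygous markers is customary, but shared alignment errors can create such segments even in deep, carefully mapped data. Our outcome will therefore include only segments containing at least ten SNPs before merging. Because this default is not widely validated, we will sequence all four spores of one tetrad from several lines per temperature. Recovery of both alleles will refute a segment. The final threshold will be the lowest marker count from which upward none is refuted. Smaller segments will be reported separately if independently confirmed.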